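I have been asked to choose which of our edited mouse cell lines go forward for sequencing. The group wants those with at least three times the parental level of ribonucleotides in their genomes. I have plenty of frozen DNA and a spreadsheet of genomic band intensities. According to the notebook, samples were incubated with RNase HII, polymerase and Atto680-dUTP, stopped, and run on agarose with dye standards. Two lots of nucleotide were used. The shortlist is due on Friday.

My shortlist depends on ratios, so I need to know what is in those bands. Some Atto680-dUTP lots contain fluorescent impurities that comigrate with genomic DNA. Good separation from free nucleotide does not exclude them, and dye standards cannot correct for them. If background matched the true parental signal, a fourfold line would appear 2.5-fold and I would discard it. I will treat the spreadsheet intensities as upper bounds and repeat the measurement with cleanup.

1. I have enough DNA for Atto680-dUTP, which works with 100–500 ng, so I will use 200 ng. Below 100 ng I would choose the much brighter CF680R-dUTP, expecting it always to need purification.

2. I will digest and label in one tube, with a matched reaction lacking RNase HII for each line. I also need no-polymerase and no-DNA controls containing the full amount of dye.

3. Every stopped reaction, controls included, will go through a P30 gel-filtration spin column before loading. This matters most, because the resin retains the small contaminants while DNA passes through.

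4. I cannot predict either lot's background, so I will run both controls from each with and without cleanup. The no-DNA lane reveals comigrating material, and the no-polymerase lane also shows anything clinging to DNA. If they are not nearly blank after cleanup, I will purify again. Only unpurified controls that are negligible beside my weakest sample would justify skipping columns later.

5. I will measure DNA after purification, since recovery varies. Dye per microgram is (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms in the band). Subtracting the matched value without RNase HII excludes preexisting nicks.

6. I will check linearity by mixing ribonucleotide-rich and parental DNA in several proportions at constant total mass.

Then I can divide each corrected value by the parental one and shortlist lines reaching three. I will report relative levels, because each nick can take several labels and I have no standard of known nick density.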